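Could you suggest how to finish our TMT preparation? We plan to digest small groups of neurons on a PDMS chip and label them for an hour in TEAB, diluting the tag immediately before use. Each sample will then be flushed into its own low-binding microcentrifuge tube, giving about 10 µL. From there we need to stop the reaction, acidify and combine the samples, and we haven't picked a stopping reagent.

Most people would first fear hydrolysis of the tag during storage in water, but you are diluting it fresh.

With a chip in the workflow, I also check which materials each reagent will touch, since bench recipes don't always survive a change of container. Inside PDMS, a hydroxylamine quench followed by formic acid can darken the walls and form bubbles that obstruct recovery. The chemistry behind this is uncertain, and an hour with Tris is the way around it.

Your samples, however, will have left the chip before either reagent is added. They are quenched and acidified in tubes, where hydroxylamine remains appropriate.

Use the conventional finish. Add about 0.5 µL of 5% hydroxylamine to each tube, mix, and leave for fifteen minutes at room temperature. Then acidify with formic acid, combine, and desalt on C18.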